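A biochemist naturally assumes that an enzyme which tags neighbouring proteins with biotin will also tag itself. Unfused AirID shows no such labelling even when fully capable of tagging a substrate, possibly because it lacks accessible lysines. Any check that requires a second property alongside the one being tested can reject real positives in this way.

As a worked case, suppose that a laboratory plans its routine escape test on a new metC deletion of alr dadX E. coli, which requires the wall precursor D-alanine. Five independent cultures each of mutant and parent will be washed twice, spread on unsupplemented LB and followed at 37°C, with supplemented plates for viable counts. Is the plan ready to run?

The colony corresponds to the self-label, and the second property is mechanical strength. Escapees with fragile walls probably lyse on LB, making containment look tighter than it is. The deletion could be credited with preventing escape when it mainly leaves escapees that LB cannot support.

The plan therefore needs a second medium. Osmoprotection can raise D-alanine escape counts about tenfold and leave no significant metC benefit. Plate the same cultures on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate, with its own viable counts. Follow both sets until counts stabilise, and confirm colonies on their original medium. Report the mutant-to-parent ratio for each medium, and judge containment by the higher escape frequency.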